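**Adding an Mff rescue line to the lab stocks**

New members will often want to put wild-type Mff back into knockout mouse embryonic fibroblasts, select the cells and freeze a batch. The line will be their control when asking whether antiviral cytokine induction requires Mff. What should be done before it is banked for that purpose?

Selection yields cells that express Mff, but in these fibroblasts the stable wild-type protein can become heavily phosphorylated at S146, which prevents cytokine rescue.

1. Transfect add-back, empty-vector knockout and wild-type cells with 1 µg/mL low-molecular-weight poly(I:C), because expression and fission cannot demonstrate rescue.
2. Compare IFN-β mRNA with unstimulated wells at 8 h, before the response fades.
3. If rescue fails, blot phosphorylated and total Mff for diagnosis. Retest with transient wild-type Mff or stable S146A, since both work.
4. Bank only lines whose induction clearly surpasses the knockout's, toward wild type.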